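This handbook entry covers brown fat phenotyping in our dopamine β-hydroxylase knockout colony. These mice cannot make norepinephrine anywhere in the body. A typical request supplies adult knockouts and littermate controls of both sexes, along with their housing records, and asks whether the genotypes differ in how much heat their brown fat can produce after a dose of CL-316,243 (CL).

1. Use mice reared at about 30 °C, because cooler housing recruits brown fat in controls.
2. **Keep them awake.** Pentobarbital can create a large apparent deficit, probably because mice lacking sympathetic function cannot sustain oxygen delivery under anesthesia. Matching doses does not help.
3. Weigh them, then record them individually at 33 °C for 90 minutes so that they settle.
4. Inject saline to reveal handling effects. Allow everyone the same pilot-tested recovery interval.
5. Administer 1 mg/kg CL subcutaneously and record for three hours. Subtract settled baseline from average expenditure across roughly 40–180 minutes, keeping injection spikes out.
6. Fit `increase ~ genotype * sex + body mass` and compare within sexes, since they may differ. Inspect activity, which also costs energy.
7. Verify deficits in collagenase-digested fat, because evidence for this approach is narrow and isolated tissue needs no circulation. Read basal respiration, then add CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM) successively. Pair genotypes and swap chambers.
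8. Quantify depot mass, UCP1, and respiratory chain proteins, because responsiveness alone does not establish capacity.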